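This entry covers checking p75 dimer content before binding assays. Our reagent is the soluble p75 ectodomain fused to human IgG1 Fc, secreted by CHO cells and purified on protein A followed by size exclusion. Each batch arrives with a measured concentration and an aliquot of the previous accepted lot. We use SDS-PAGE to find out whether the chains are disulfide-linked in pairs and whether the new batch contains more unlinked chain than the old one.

1. Prepare the test samples in ordinary SDS buffer with no reductant. A low dose of β-mercaptoethanol, 1%, is useful when the membrane-bound p75 C-terminal fragment smears and loses monomer signal, because its transmembrane Cys257 bond survives that treatment. This reagent is a soluble fusion without the transmembrane segment. Its chains are joined by accessible hinge disulfides, which 1% could break, creating the very species you are checking for.

2. Include 10 mM iodoacetamide in these samples before heating. It blocks free thiols that could otherwise rearrange disulfides as the protein unfolds.

3. Prepare a separate aliquot with 5% β-mercaptoethanol and no iodoacetamide, and heat it at 95 °C for five minutes. This control shows whether the large species depends on disulfides.

4. Heat the unreduced new and reference lots together at 70 °C for ten minutes. Matching their handling keeps preparation differences from being read as batch differences.

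5. Load equal amounts, about 2 µg per lane, on a gradient gel with markers. Leave empty lanes beside the reduced control, because reductant can spread sideways and split dimers in neighboring samples.

6. Run the gel, stain with Coomassie, and image without saturation so that intensity tracks the amount of protein. Expect the main unreduced band at roughly twice the apparent mass of the reduced chain. Glycosylation makes both run above their calculated masses.

7. Inspect each lane from the well downward, since the calculation assumes that the bands account for the sample. Subtract background, then divide the single-chain signal by the sum of the single-chain and dimer signals.

8. Compare that fraction with the reference lot on the same gel, because staining varies between runs. Record the heating conditions and the absence of reductant so that the next batch can be tested the same way.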